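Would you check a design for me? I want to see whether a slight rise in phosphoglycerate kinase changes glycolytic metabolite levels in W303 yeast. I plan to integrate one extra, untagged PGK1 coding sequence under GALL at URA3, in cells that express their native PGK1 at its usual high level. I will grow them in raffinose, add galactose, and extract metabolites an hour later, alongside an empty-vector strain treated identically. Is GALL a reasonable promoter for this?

Yes, it suits this experiment. GALL causes trouble when a gene must be silent during raffinose growth, because it leaks more there than full-length GAL1 does, even with an induced output about 50-fold lower. For a recombinase, or another protein that matters in trace amounts, I would use one copy of GAL1 and judge any alternative with a stable reporter in the pre-induction medium.

Your cells already make abundant Pgk1 from the native gene. The uninduced output of GALL adds a tiny amount of the same enzyme to that large pool, so the starting total barely changes. What you need from the promoter is a small added dose, and full-length GAL1 would give a much larger one than you intend.

Verify the single integration, maintain both strains on glucose, and move them to raffinose before the experiment. Add galactose to both, so that the empty-vector strain accounts for the metabolic effects of the sugar itself. Your one-hour harvest comes before GALL begins to decline, at around an hour and a half. Go ahead with GALL.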